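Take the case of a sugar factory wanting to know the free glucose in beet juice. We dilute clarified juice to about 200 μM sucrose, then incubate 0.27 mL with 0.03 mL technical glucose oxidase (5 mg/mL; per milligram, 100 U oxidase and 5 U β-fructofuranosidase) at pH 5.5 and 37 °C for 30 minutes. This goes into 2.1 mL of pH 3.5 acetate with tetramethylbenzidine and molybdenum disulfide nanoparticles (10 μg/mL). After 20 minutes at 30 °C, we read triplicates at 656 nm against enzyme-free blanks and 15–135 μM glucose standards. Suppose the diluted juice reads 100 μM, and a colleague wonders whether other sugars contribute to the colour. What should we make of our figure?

Glucose oxidase turns glucose into gluconolactone and hydrogen peroxide, which the nanoparticles use to turn tetramethylbenzidine blue. The oxidase is highly selective, but our preparation also contains β-fructofuranosidase, or invertase, which releases glucose from sucrose.

We add 0.15 mg of preparation, and thus 0.75 U of invertase, to only 54 nmol of sucrose. The enzyme is far from saturated, but assuming a Michaelis constant of roughly 25 mM, it would still split about a tenth of the remaining sucrose each minute. Over 30 minutes we should expect much or most to be hydrolysed, and half would be enough to supply our entire 100 μM. Our controls miss this, because the blanks lack invertase and the standards lack sucrose.

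We therefore cannot report the figure as free glucose. Our colleague is right to wonder, since most of the colour probably comes from sucrose. We should repeat the assay with invertase-free glucose oxidase, including a 200 μM sucrose control that ought to read as blank.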